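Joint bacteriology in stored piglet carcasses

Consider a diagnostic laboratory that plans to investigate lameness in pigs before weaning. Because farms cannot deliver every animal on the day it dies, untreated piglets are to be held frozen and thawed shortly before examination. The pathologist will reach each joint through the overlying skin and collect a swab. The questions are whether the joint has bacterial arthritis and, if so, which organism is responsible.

Skin preparation has a large effect on how many cultures can be interpreted. Although a flame seems sufficient, some two thirds of joint swabs from thawed suckling piglets grow a mixture of organisms when it is used alone.

The correct procedure is to disinfect the site with 70% alcohol, flame it for 2–4 seconds, open the joint with a sterile blade and swab the synovial membrane. Mixed cultures are then about half as frequent. Removal of skin contaminants that withstand flaming is the probable explanation, although the operator's experience may play a part.

Interpretation still requires care, since almost a third of cultures remain mixed and over half of apparently normal joints yield bacteria. Such growth may reflect contamination or early infection. Staphylococcus hyicus illustrates the difficulty, being a true cause of arthritis that is nearly as common in joints that look healthy. Its moderate or profuse growth in pure culture is associated with microscopic inflammation. Prepare every site with alcohol and then flame, and make the diagnosis from purity, quantity and lesions together.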